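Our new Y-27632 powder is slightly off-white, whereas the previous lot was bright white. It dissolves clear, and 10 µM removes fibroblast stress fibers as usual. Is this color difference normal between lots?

Yes, that's normal. Y-27632 dihydrochloride is usually specified as a white to off-white solid, and small differences in crystal size, drying or trace impurities change the shade between lots. Yours dissolves clear and works at the usual concentration, so go ahead and use it.

Note the new lot number, keep the powder dry, and store stock aliquots at -20 °C as usual.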